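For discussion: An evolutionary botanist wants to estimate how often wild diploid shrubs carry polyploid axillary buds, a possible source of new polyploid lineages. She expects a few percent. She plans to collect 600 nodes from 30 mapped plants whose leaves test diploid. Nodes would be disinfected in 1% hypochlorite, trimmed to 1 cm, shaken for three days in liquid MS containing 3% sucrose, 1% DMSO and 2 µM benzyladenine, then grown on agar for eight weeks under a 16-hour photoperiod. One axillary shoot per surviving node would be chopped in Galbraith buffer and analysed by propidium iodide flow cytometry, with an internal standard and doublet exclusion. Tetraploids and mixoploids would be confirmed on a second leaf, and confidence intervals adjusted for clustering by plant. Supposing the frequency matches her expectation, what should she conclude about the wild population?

The tissue reaching the cytometer is more than eight weeks removed from the wild bud, so I want to trace that interval. The bud is cut, bleached, submerged and shaken for three days with sugar, solvent and cytokinin. Its resting cells are pushed into division while wounded and possibly short of oxygen. If one meristem cell fails to complete mitosis or cytokinesis, its doubled descendants could populate a sector or much of the shoot.

How plausible is that here? There is no colchicine or oryzalin, the benzyladenine dose is ordinary, and axillary shoots are generally more stable than callus regenerants. However, DMSO can affect membranes and microtubules, and although 1% is mild, I cannot assume the whole treatment causes no doubling. She expects only a few percent, roughly twelve to twenty-four shoots if every node survives, so a small induction rate could supply much of her result. Culture could also distort the count downward, if diploid cells outgrow polyploid sectors or polyploid buds die more often.

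The measurement worries me less. Doublet exclusion deals with clumped nuclei, and the internal standard anchors genome size. A second leaf makes a one-off artefact unlikely, although routine endoreduplication could still mimic mixoploidy. But a shoot that doubled during its first days in culture would pass all these checks. The diploid parental leaves cannot date the event either, because both explanations predict them, and adjusting for clustering does not remove a bias shared by all nodes.

I would conclude only that a few percent of surviving shoots test polyploid after this culture procedure, with a substantial risk that this misrepresents the wild frequency. I am confident the design cannot separate the two origins, though unsure how much culture contributes. Before making a claim about nature, she should add one comparison: flow cytometry of a similar number of freshly dissected, uncultured buds from the same plants, scored against their normal 4C background. Agreement there would support her interpretation far better than matching her expectation.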